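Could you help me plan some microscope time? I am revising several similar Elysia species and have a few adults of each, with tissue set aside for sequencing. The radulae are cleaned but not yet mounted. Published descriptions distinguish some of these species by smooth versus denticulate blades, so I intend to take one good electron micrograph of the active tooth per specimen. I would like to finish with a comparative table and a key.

Book enough time to examine each radula from end to end. Denticulation can change from tooth to tooth without following age, and an old descending tooth may show denticles that the active tooth lacks. One picture per specimen could send members of the same species down different branches of your key.

1. Lay each radula on its side, exposing the cutting edges of both limbs. On an overview image, number the teeth outward in each direction from the active tooth.

2. Take SEM close-ups along the full edge of every fully formed tooth you can reach. Cover the ascending limb, the active tooth and the whole descending limb. This step matters most, so keep going when the first few agree.

3. Assign each tooth to denticulate, smooth or unscorable, noting position and damage. Tilt the stage before settling on smooth. An obscured, dirty or broken edge is unscorable.

4. Give the number denticulate out of the number scorable for each animal and limb. One clearly denticulate tooth establishes that the animal makes denticles.

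5. Where both states occur, put "smooth or finely denticulate within one radula" in the table and figure both with their positions. Use "smooth" only when neither limb has denticles, and give coverage and resolution.

6. Compare several adults before suggesting a cause. Consistently denticulate unused teeth with smooth used teeth support wear, but feeding cannot explain smooth, fully formed unused teeth. If the states are scattered, leave the cause open. Evidence on mixed radulae is sparse, and wear remains untested.

For the key, avoid any couplet that rests solely on an edge character that varies within individuals. Draw also on tooth tip shape, pericardium, dorsal sinuses, reproductive anatomy and your sequences. Regard published smooth scores as unconfirmed if they came from a single tooth or from light microscopy, which can miss fine denticles.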